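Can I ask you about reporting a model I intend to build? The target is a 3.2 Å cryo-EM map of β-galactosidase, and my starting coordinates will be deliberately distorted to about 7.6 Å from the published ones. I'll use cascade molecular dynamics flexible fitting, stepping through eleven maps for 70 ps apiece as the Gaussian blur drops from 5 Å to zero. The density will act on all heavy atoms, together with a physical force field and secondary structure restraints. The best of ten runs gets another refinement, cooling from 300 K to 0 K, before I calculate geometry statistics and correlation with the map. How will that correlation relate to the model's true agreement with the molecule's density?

We are scoring against the map we fitted, so let's ask how much noise the model could absorb. The tetramer has roughly 33,000 heavy atoms, or 100,000 coordinates. Its volume, about 560,000 cubic ångströms, holds roughly 70,000 independent measurements at 3.2 Å. That looks dangerous, but the force field holds bonds, angles and planar groups nearly fixed, leaving around 16,000 torsions, further limited by packing and secondary structure restraints. Symmetry averaging would cut the independent data fourfold, but a tetramer following that map also largely repeats the same fit four times.

At ordinary map weights, a noise ripple offers around thermal energy or less, whereas substantially distorting covalent geometry costs far more. Some surface side chains will chase noise, but inflating the global score appreciably would require widespread movement. Cooling mainly removes thermal jitter, and choosing among ten runs adds little bias with this much data.

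Next we set 770 ps of fitting against a 7.6 Å displacement. Driven domain movements can happen that quickly, especially through blurred maps, although a misregistered strand may stay trapped. That would lower the correlation locally, so we should inspect the fit residue by residue.

We can expect the correlation to be a fair measure of agreement with the density, with only slight optimism from fitted noise, roughly a hundredth or two. Report it with the mask, resolution and map weight. Refitting against one half-map and scoring against the other would quantify that gap, which should be small.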